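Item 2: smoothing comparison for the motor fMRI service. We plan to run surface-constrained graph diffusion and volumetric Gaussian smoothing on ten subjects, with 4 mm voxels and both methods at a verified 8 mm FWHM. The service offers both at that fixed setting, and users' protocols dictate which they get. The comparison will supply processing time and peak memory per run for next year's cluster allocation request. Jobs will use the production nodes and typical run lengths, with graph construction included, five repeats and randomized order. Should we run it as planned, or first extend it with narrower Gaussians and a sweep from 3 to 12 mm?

These numbers are going into a cluster allocation request, so they need to reflect what next year's jobs will cost. The service runs both methods at 8 mm, and protocols decide who gets which, so nobody will be choosing a method or a width from the results.

There is a real scientific difference between the two. A volumetric Gaussian mixes signal across the central sulcus and into white matter, while surface-constrained diffusion largely avoids that, though 4 mm voxels limit the benefit. Narrower Gaussians would be a necessary comparator if you were claiming better localisation. They would add nothing to an estimate of time and memory at a fixed setting.

Width does affect cost, since diffusion generally needs more iterations to smooth further. That would matter if the nominal setting delivered a different amount of smoothing from the one expected, but you have verified the FWHM. A sweep from 3 to 12 mm would mostly price jobs that the service does not run, and its lowest setting is smaller than a voxel.

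What else could the procedure do to the measurements? Building the graph takes time and may set the memory peak, but you have included it. Repeating a job can warm the file cache and flatter later runs, yet randomized order keeps that from systematically favouring either method, and five repeats will show any large gap between first and later runs. Sharing production nodes introduces contention, but that is part of the cost you want to capture. Short test scans would understate memory, and your typical run lengths rule that out. Anatomy will change the graph size somewhat, and ten subjects should show that spread well enough for a request of this precision.

The design already matches the hardware, the data and the settings that you will be paying for, and I see no result from the extension that would change the amount you request. Run it as planned, without the narrower Gaussians or the sweep.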